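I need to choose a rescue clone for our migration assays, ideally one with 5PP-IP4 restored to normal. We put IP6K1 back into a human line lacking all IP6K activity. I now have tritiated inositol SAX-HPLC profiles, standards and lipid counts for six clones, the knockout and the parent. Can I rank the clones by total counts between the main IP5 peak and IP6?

Integrate the 5PP-IP4 position separately from the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. That neighbor climbs without IP6Ks, so a total could make a failed rescue look normal. The later peak can be largely IP6K-dependent in untreated cultures, but knockouts keep an unidentified remnant there.

Normalize the later peak to lipids and then to the parent, giving C for each clone and R for the knockout. Choose the clone with (C − R)/(1 − R) nearest one. This assumes a constant remnant. The pattern may vary between lines, so first confirm that R falls well below one.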